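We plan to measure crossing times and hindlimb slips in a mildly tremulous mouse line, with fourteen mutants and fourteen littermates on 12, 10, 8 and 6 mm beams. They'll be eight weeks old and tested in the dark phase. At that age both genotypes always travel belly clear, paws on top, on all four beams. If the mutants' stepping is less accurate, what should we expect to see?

Summary scores like these can miss a defect when an animal has switched to some other means of succeeding. On beams, that means crawling, which can be about as quick as walking. Labs differ on this, which is why, in an unfamiliar line, you would check by separating walks, crawls and failures at several diameters.

But the masking needs some mice to crawl, and the posture you describe is walking, on every beam. You will be comparing like with like. Expect inaccurate stepping to appear as extra slips, slower crossings or both, perhaps only on the intermediate or narrowest beams. Run the plan as it stands, average within each mouse, and compare genotypes at each diameter.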